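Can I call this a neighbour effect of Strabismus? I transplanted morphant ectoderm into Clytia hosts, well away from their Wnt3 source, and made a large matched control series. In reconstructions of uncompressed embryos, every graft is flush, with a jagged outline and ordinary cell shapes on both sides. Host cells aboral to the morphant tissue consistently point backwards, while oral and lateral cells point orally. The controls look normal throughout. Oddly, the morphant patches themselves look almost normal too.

Yes, that reading is justified. The time to doubt it is when a graft sticks out, forms a rosette or has a smooth rim of elongated cells. Tissue that has healed that way can create an aboral pole without any knockdown, making host cells point away from it on every side. Your reconstructions already show flush grafts with ordinary borders, so you can go straight to quantifying the effect.

Measure each basal body's displacement from its cell's apical centroid and convert it to an angle with atan2(Δy, Δx). List cells displaced by less than 1 µm as unpolarised. For every embryo, obtain a circular mean and spread inside the graft and on its oral, lateral and aboral sides. Then compare treatments, with the number of embryos as your sample size.

The nearly normal interior is no objection, because Strabismus-depleted patches can look that way while disturbing the cells behind them. Report that the knockdown reverses aboral host neighbours and spares oral and lateral ones, and show the controls alongside.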